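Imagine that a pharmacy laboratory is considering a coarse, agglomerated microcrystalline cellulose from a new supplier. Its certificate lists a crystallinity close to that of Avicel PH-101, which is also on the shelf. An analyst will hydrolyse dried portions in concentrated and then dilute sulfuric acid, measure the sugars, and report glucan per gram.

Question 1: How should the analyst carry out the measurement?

Run the new powder beside Avicel and check residue and mass recovery before normalising. Swell triplicate 5 mg portions in 50 µL of 72% acid for one hour at room temperature. Carefully add 1.45 mL of water, autoclave for an hour at 121 °C, centrifuge and inspect for pellets. Recovery is (0.90 × hexose mass + 0.88 × pentose mass) ÷ dry mass.

Question 2: Why aren't the certificate and a table of sugar percentages enough?

Emcocel HD90 is only slightly more crystalline than Avicel, yet it stays partly undissolved while Avicel hydrolyses almost completely. That evidence comes from one batch, and neither coarseness nor agglomeration is an established predictor. Percentages forced to total 100 conceal the missing glucan.

Question 3: Which treatment should supply the reported value?

Keep the hour if no pellet appears and recovery equals Avicel's within replicate scatter. Otherwise, ball-mill fresh powder and swell it for four hours at room temperature. Choose that result if glucose increases without xylose or mannose declining, and declare whatever mass remains unexplained.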